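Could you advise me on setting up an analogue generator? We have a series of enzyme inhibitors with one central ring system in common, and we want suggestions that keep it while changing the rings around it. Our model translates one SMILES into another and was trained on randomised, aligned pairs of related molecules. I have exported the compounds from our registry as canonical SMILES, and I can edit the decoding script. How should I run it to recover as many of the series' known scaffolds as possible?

Rewrite every input so that the shared core comes first. Aligned training pairs often begin identically, so the model appears to copy early atoms and edit later ones. Your canonical strings may start in a substituent, protecting the part you want changed. Reordering can raise sampled recall severalfold.

Match the core with a substructure query, shuffle the atoms repeatedly with RDKit's RenumberAtoms, and write SMILES with canonical=False. Use _smilesAtomOutputOrder to select one string per compound that opens with the whole core, or completes it soonest. Merely starting on a core atom is insufficient.

For a smaller additional gain, supply the opening core tokens as already generated, provided they freeze no substituent and close no position you want varied. Sample several thousand outputs per compound at temperature 1.2, dropping partial strings that cannot become valid.

The evidence is limited, so compare against canonical inputs on a few compounds first. Measure core retention and the fraction of known Bemis–Murcko scaffolds recovered per input, excluding its own. Both should rise.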